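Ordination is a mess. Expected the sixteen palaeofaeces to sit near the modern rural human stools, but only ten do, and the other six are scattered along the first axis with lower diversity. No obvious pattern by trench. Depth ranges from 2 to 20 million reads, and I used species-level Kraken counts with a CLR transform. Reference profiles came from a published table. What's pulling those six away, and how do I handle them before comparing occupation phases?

Most likely, those six are dominated by soil or decay microbes.

1. Reprocess the reference reads through your pipeline, since database differences distort ordinations. Failing that, ordinate yours alone.
2. Run SourceTracker with gut and sediment sources. High soil or unknown fractions support poor preservation.
3. If axis one tracks classified read count, suspect CLR zero handling. Drop species below about 0.01% and retry at equal depth.
4. If the six still look faecal, check host DNA for dogs or livestock.

Exclude nonhuman and poorly preserved samples using criteria set blind to phase, but keep outliers with human gut taxa showing ancient damage. Compare phases by PERMANOVA with a dispersion check, with and without the six. If exclusions leave only two or three in a phase, stay descriptive.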